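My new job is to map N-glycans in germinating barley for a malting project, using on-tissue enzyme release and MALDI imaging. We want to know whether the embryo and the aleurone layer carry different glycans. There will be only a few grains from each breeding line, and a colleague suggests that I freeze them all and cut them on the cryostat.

First I'll arrange formalin fixation and paraffin embedding. That gets dozens of glycans out of soybean nodules, whose fresh-frozen sections offer nothing identifiable, so cryosectioning everything could waste my grains. After acidic retrieval I'll omit the water exchange, dry the slides and spray PNGase H+, since together these give wider coverage than standard PNGase F treatment.

Barley could surprise me, and the picture varies by laboratory, so I'll test frozen against fixed sections using ordinary grain. The breeding lines get embedded unless frozen sections map as many glycans as clearly.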